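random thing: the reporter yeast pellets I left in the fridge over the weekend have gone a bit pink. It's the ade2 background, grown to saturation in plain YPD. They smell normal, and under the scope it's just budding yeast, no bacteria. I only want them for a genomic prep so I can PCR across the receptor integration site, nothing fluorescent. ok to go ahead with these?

Yes, go ahead. Pink is normal for ade2 yeast. Once they use up the adenine in plain YPD, an intermediate in the blocked pathway builds up and forms a red pigment in the vacuole, and the color often deepens on storage. Neither that nor a weekend in the fridge will trouble your PCR.

Use your usual genomic prep. For a quick one, resuspend a small dab of pellet in 100 µL of 200 mM lithium acetate with 1% SDS, heat at 70 °C for five minutes, add 300 µL of ethanol and spin. Wash with 70% ethanol, dry briefly, resuspend in 100 µL of water or TE, spin out the debris and use 1 µL per reaction. For a product of several kilobases, bead beating with cleanup or a Zymolyase kit is more reliable, as saturated cells have tough walls.

Include the parent strain if you have it, so you can compare with the unmodified locus, and dilute the template tenfold if you get no band. When you do want cells for fluorescence, adding about 40 to 100 mg/L adenine and harvesting in log phase keeps the pigment down.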